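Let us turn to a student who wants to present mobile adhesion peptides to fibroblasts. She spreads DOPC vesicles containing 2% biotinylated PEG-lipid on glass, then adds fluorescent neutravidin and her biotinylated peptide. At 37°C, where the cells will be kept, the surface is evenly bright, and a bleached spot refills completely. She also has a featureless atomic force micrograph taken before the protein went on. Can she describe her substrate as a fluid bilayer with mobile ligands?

She should call it fluid, report her diffusion coefficient, and go on to plate the cells. For a brief, uniform circular bleach, she takes the spot radius w and the recovery half-time t and calculates D = 0.224w²/t. Alongside it she gives the mobile fraction, which is the intensity regained divided by the intensity lost in the bleach.

You may remember that evidence like hers can mislead. When a mixture sits only a few degrees above the end of its melting range, binding neutravidin can apparently produce gel patches too small to see by light. The anchors travel around them, so the spot still refills. For that kind of membrane, you would want force micrographs before and after adding protein, and you would compare diffusion with a fully fluid standard.

But look at her lipid. DOPC melts at nearly twenty degrees below zero, so she is working more than fifty degrees above its transition. A shift of several degrees would leave it nowhere near freezing. Her measurements mean what they appear to mean, and she has no need to book more imaging.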